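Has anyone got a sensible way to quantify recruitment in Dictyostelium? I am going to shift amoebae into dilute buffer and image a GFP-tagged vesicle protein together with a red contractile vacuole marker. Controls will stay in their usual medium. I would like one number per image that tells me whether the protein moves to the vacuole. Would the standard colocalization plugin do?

First inspect each condition and plot line profiles across the vacuole in both colours. A protein that gathers just outside the vacuole mask adds nothing to overlap, so the plugin could return an unchanged value despite real movement. Overexpressed RalA collects beside mitochondria in CCCP-treated human cells, which makes this worth looking for in amoebae, though not a given.

Keep the plugin where peaks coincide. Where they are offset, score proximity by how both signals share small sliding windows, apply that to your controls too, and call an increase relocalization near the vacuole.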